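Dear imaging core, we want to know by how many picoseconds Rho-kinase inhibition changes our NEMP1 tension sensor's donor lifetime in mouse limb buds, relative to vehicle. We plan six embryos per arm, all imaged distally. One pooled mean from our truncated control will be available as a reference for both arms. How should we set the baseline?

Subtract the control mean as usual, for the following reason. An altered construct may have effects of its own, and these can conceal a real difference. For example, a supposedly harmless fluorescent tag can kill a vulnerable cell line, so dividing by it hides that line's vulnerability. Truncated NEMP1 can likewise read longer than its sensor, falsely implying negative tension.

To mislead you, however, that offset must survive into your answer. You will take the same number from both arms, so it cancels exactly.

Fit the decays normally, leaving out the fast, probably autofluorescent component. Average within each embryo, subtract the pooled value, and report inhibitor minus vehicle with a confidence interval across embryos.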